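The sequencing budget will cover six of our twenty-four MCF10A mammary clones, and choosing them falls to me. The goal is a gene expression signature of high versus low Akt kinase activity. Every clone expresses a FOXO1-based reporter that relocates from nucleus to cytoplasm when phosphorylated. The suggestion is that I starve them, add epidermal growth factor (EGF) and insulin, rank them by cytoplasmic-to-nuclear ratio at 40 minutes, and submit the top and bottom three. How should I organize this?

The signature can only be about Akt if the ranking is. In starved MCF10A cells treated with EGF plus insulin, this reporter doesn't become Akt-specific until about an hour in. A ranking at 40 minutes would select clones on a signal I can't pin on Akt alone. Sequencing could still return a convincing gene list, with nothing in it to warn me that I had mislabeled the groups.

So the main change is when I score.

1. I'll titrate two Akt inhibitors, MK2206 and ipatasertib. Agreement between them makes it less likely that I'm following one drug's side effect.
2. I'll pretreat starved wells of each clone for 30 minutes with vehicle or one of the inhibitors, then stimulate. Additional wells will get medium alone. If that raises the ratio, I'll fix my handling and start again.
3. I'll image every 15 minutes for 40 hours and exclude at least the first hour from all rankings.
4. I'll locate the period in which each drug suppresses the response. If a rise lingers in inhibited cells, scoring must wait until it has subsided. Measuring phosphorylation of PRAS40, an Akt substrate, will tell me whether the blockade is working.
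5. I'll set one window within that period for all clones, aiming for 8.5–40 hours. The reporter may sit at its ceiling for the first 4–8 hours or so, which could make unequal clones look tied.
6. I'll take the median ratio across that window for every stimulated, vehicle-treated cell, then summarize by well and clone.

This takes more microscope time than a snapshot, but it determines where the entire sequencing budget goes. I'll submit the three highest and three lowest clones from the validated late window.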